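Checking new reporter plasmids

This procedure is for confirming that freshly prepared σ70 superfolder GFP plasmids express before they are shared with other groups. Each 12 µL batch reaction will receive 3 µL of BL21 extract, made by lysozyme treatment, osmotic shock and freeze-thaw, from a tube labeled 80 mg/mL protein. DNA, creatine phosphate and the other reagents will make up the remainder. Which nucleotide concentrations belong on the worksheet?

1. Work out the final extract protein concentration, because that sets the nucleoside triphosphate (NTP) requirement. Batch reactions containing around 80 mg/mL yield poorly unless NTPs are raised. Here that figure describes the stock, and the reaction contains 80 × 3/12 = 20 mg/mL.
2. Treat this as an ordinary dilute reaction. Standard NTPs suit it, and adding more would inhibit expression.
3. Enter 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP as final concentrations, and test the plasmids as usual.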